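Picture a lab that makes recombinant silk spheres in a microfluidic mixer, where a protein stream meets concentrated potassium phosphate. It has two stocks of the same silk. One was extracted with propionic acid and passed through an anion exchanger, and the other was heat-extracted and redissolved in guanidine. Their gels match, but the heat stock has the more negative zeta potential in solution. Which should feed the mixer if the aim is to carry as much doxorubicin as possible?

You may want the heat stock, since doxorubicin is cationic. But the charge ranking can reverse during assembly. Acid-extracted silk that never meets guanidine can form spheres about twice as negative, carrying over half again as much drug. So run both stocks through the mixer, measure the spheres' zeta potential in 10 mM NaCl, and compare drug uptake per milligram. The evidence is thin, so let that assay decide. Precipitating the acid stock and redissolving it in guanidine thiocyanate can erase the differences in size and surface texture, but whether charge and loading follow is untested.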